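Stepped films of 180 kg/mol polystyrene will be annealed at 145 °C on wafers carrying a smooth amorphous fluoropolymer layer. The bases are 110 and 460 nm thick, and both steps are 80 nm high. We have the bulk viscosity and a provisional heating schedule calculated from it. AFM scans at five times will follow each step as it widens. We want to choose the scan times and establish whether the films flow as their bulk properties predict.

Long polystyrene chains slide on this coating even during slow levelling. Above roughly 100 kg/mol the slip length b plateaus near 300–350 nm, well below dewetting values yet enough to carry most of the flow. Its scale is monomer size times entanglement length, with b* = aNe/n = 0.3 nm × 517/0.45, where n counts adsorbed chains per chain cross-section. Tens of nanometres would suit only short chains.

We will therefore divide the scheduled times by F ≈ 1 + 3b/h₀, where h₀ is the base plus half the step. With b ≈ 330 nm, F is nearly 8 for the thin film and 3 for the thick one. Ignoring this would make the thin film seem anomalously fluid.

Identical films on bare silicon, annealed alongside and fitted with b = 0, will supply v, surface tension over viscosity. Holding v and the thicknesses fixed, we will fit only b in ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]. Both thicknesses should give the same b, and profiles should collapse against x/t^(1/4). Failure to collapse after the initial transient will prompt a strong-slip analysis.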